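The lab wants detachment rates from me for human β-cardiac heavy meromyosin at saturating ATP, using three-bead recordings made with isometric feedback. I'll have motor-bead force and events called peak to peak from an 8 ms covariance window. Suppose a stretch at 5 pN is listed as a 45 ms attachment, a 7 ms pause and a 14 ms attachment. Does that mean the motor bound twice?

It may have bound only once. In this assay, covariance can rise briefly during an apparent attachment, and even peak-to-peak detection can score that as release. Before discarding the 14 ms piece as too short, I'll compare motor-bead force in the pause with clear detachments near 5 pN. My working rule, which is unproven, allows merging only if the gap is under twice the window (16 ms) and force never returns to baseline. If 7 ms is too brief to tell, I'll report fits both ways. If force holds after real detachments have relaxed, I'll count one 66 ms attachment.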